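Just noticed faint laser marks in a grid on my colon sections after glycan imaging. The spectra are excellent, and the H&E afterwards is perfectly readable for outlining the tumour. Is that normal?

Yes, that's normal. The grid is the footprint of the laser, which removes matrix at each pixel and can lightly etch the tissue underneath. It often shows up best in pale areas such as mucin and loose stroma, and when the pixel spacing is wider than the laser spot. With excellent spectra and an H&E you can annotate, there is nothing to fix, so keep your settings and carry on.

The marks can actually help when you outline the tumour, because they show exactly where each spectrum came from. I'd use them like this:

1. Scan the slide after the run, before removing the matrix, since the grid is usually clearest at that stage.
2. Strip the matrix with ethanol, then stain and scan as you already do.
3. Align the H&E with the post-run scan and the ion images, using the tissue outline and a few well-separated landmarks. Check the fit against the corners of the grid.
4. When extracting tumour and normal spectra, leave out a pixel or two along the boundary, where the signals are likely to be mixed. Outline mucin pools and necrosis separately, as their glycans can skew the tumour average.

I'd only change something if you later need fine nuclear detail, immunostaining or a second imaging run on the same section, or if the marks become holes that interrupt the crypts. In that case, lower the laser energy a few percent at a time on a spare area, or reduce the shots per pixel, and settle on the gentlest setting that still gives you the weaker glycans. Do this between studies so that samples within a comparison share the same settings.

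For publication pictures or automated cell segmentation, where a regular grid can be distracting, stain an adjacent section as well. The imaged section remains the better one for drawing your regions, because it contains the very cells you measured.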